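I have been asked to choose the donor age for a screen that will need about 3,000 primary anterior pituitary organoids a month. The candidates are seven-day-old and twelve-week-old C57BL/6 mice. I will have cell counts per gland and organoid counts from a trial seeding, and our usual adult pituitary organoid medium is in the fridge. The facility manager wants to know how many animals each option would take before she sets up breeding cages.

Most people would seed both ages in the complete adult medium and scale up from there. That would make me order too many pups. Complete medium lowers day-seven yield without detectably changing adult yield, obscuring a neonatal lead of roughly fortyfold per cell in reduced medium.

I will split three independent preparations per age between complete medium and supplemented serum-free base containing just 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin. With seeding matched, I will count on one day before passaging, stain the starting suspensions for SOX2, and report both media per cell and per SOX2-positive cell seeded.

Why would richer medium do worse? Neonatal stem cells express more Fgf10, Igf1 and noggin mRNA, so the supplements might oversupply them. Alternatively, nicotinamide, A83-01 or the whole additive load might inhibit them directly. Neither account is established, and my plan is the same under both.

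Monthly animal need is 3,000 divided by the product of cells per gland and organoids per cell. I will budget from the reduced-medium figures.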